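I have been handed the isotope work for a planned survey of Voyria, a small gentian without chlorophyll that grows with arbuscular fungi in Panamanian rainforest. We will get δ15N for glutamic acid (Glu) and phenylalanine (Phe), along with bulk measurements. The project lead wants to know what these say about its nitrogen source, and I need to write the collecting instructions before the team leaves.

I need the neighbours above all. In Japanese plants living wholly on fungi, both amino acids are about 10‰ heavier than in nearby autotrophs. Trophic position uses Glu minus Phe, so the excess vanishes and they resemble producers. I should expect that here.

I'll request fungus-free shoots and several autotrophs from each of five 2 × 2 m plots, matching organ and stage where possible as a precaution. Colonised roots might hide the Phe signal. For each amino acid, I'll calculate ε = Voyria δ15N − mean plot autotroph δ15N, and read it with bulk δ13C, δ15N and nitrogen concentration.

Is this certain to work? No. I am extending it to another flora, and Phe enrichment can be weak, as in Petrosavia. If both values clearly beat the reference scatter, that fits fungal nitrogen without identifying its chemical form. One alone, or a small excess, means resampling matched tissues. Neither means no support, though dilution remains possible.

I'm putting the reference plants on the collecting sheet and reporting both ε values.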